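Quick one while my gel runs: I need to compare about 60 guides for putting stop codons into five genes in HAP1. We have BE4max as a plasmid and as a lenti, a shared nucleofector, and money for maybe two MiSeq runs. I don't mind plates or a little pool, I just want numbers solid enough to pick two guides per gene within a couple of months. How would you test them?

I'd test them individually in 96-well plates. Sixty guides is manageable, and you'll measure editing at the real loci, which a pooled sensor only approximates.

1. Transduce HAP1 with the BE4max lenti and select for about a week. Meanwhile, clone the guides into a lentiviral vector with a different marker.
2. Make guide virus in plates and infect in duplicate on separate days, including a known active guide and a non-targeting control.
3. Select from 24 to 48 hours, then lyse around day 7 to 10, keeping a sister plate.
4. Amplify 200 to 250 bp around each target, including control cells for every amplicon. Test the primers while you clone.
5. Barcode and pool everything on one 2 x 150 MiSeq run, aiming for at least 5,000 reads per sample. That leaves the second run for repeats.

Rank by the fraction of reads carrying the actual stop codon, using CRISPResso2 allele tables. Favor guides with few indels in different shared coding exons, avoiding the last exon and the final 55 bases of the penultimate one, where stops can escape nonsense-mediated decay. Allow about six weeks.

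If the editor lenti performs poorly, nucleofect the BE4max and guide plasmids at about 3:1 by mass and harvest on day 4 or 5. That's quicker, though delivery varies more.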